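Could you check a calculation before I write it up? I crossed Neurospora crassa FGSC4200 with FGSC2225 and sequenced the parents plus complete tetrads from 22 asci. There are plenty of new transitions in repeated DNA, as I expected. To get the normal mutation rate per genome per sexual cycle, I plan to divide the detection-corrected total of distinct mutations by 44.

Split the total by parent first. FGSC2225 (Mauriceville) is largely deficient in repeat-induced point mutation, and its mate does not rescue it. Your transitions probably come almost entirely from FGSC4200, so dividing by 44 would roughly halve the proficient rate.

Assign each 2:2 mutation using flanking polymorphisms, then divide each parent's corrected count by 22. Verify competence in each genome by looking for clustered C-to-T or G-to-A changes in repeats. Expect around a hundred or more mutations per cycle from a proficient genome and only a few from Mauriceville. Report the former as your rate and the latter separately.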